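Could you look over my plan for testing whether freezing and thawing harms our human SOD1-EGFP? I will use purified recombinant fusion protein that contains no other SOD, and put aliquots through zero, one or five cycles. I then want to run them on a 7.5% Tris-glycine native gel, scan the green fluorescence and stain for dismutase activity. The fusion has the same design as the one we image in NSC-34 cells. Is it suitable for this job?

Yes, it is suitable. The time to worry about this fusion is when you load it as part of an NSC-34 lysate. On your type of gel, it runs so near the cells' own mouse SOD1 that densitometry can assign host activity to the tagged enzyme. For those lysates I would recommend SOD1-tdTomato. Your aliquots contain purified fusion and no other SOD, so there is no second enzyme to contribute clearing.

Make all the aliquots from one stock, at the same concentration and in the same buffer. Load equal amounts from each treatment on one gel, with replicate aliquots, and run it cold. Scan the fluorescence first to locate the fusion, then stain that gel for activity. Include a short dilution series of the unfrozen protein so that you can work in a range where more enzyme still gives more clearing.

Measure the clearing at the fusion's position and express each treatment relative to the unfrozen sample. Go ahead with the EGFP protein you have.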